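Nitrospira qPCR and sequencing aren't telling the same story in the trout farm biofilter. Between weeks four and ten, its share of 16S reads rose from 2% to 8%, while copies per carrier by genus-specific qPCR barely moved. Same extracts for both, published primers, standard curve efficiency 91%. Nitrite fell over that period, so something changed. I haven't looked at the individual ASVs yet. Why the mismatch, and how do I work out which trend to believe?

Both could be right. Sequencing measures share and qPCR measures number, so a steady Nitrospira population would go from 2% to 8% if total bacteria fell about fourfold, perhaps through sloughing or loss of early heterotrophs. That's my first bet, closely followed by growth of a lineage your primers miss.

The quickest way to separate them is to open the ASV table today and run total bacterial 16S qPCR on the same extracts. Multiply each total by the Nitrospira read fraction and compare that trend with your specific assay.

- If the total fell about fourfold, the methods agree and numbers really were flat. Check DNA yields and cleaning records, because poorer extraction from older biofilm could mimic that fall.
- If the total held and one or two ASVs account for the rise, suspect primer coverage. Check those ASVs for mismatches, especially at the primers' 3′ ends, using their closest full-length references if the sites lie outside your amplicon. Your 91% efficiency only describes the standard. Confirm with Nitrospira nxrB qPCR, adding comammox amoA if you need to distinguish that group.
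- If 1:10 dilutions give higher corrected copy numbers, particularly at week ten, inhibition is hiding growth. Expect a shift of about 3.6 cycles at your efficiency, and dilute or clean up extracts that shift much less. Run these on the same plate, with both weeks together.

Believe the qPCR for abundance if coverage, dilution and recovery check out. Otherwise, use the corrected assay or the scaled sequencing estimate. If it remains unclear, extract at least three carriers per date, if you've stored any, with a whole-cell spike to measure recovery.

Falling nitrite doesn't settle it, since existing cells may have become more active or the nitrogen load may have dropped. Check the feeding records, and look for Nitrotoga in your reads, as it often oxidises nitrite in cold-water systems and your assay would miss it.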